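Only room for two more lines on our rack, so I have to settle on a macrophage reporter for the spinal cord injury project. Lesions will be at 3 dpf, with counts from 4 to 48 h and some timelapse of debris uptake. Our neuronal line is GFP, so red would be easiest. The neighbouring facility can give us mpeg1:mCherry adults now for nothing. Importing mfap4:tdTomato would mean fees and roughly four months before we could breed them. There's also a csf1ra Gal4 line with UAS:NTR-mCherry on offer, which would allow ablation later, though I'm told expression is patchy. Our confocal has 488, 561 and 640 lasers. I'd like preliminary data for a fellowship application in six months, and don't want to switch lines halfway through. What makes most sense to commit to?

Take the mpeg1:mCherry adults now and commit to that line. It is widely used in larval spinal injury work, suits your 561 laser, and gives you nearly the whole six months for experiments. Importing mfap4:tdTomato would leave two months at best.

Cross the adults to your GFP line and sort double-positive larvae, so you needn't wait a generation. Ask for the allele and the fish's age, and raise replacements from bright carriers straight away.

I'd build in a few things from the start:

- The reporter labels microglia as well as incoming macrophages, so report mpeg1-positive cells unless you separate them. A 4C4 stain in your 640 channel helps identify microglia.
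- Check identity once at an early and a late time point, such as 4 and 48 h, using mfap4 HCR and, in siblings, Mpx staining. The gl23 allele also labels some neutrophils, which could inflate early counts, though the overlap varies with the injury and may be small in yours.
- mCherry can form bright puncta and crowded cells merge, so count in stacks with a nuclear stain, or measure red volume at the peak.
- For uptake, start with stacks every 2 to 3 minutes at 2 µm steps and confirm engulfment in orthogonal views. GFP fades in acidic phagosomes, so you will underestimate older cargo.

I'd leave the second slot open until that pilot is done. If ablation becomes a fellowship aim, use it for the csf1ra line, after inspecting a clutch. UAS silencing can leave many cells unablated, and the driver also labels xanthophores, making it a poor counting line. For preliminary depletion data, irf8 crispants or clodronate liposomes need no rack space.

Importing mfap4:tdTomato is the better use of that slot if your identity check shows substantial overlap, or if you expect to move into juveniles or adults, where mpeg1 also labels B cells. It would then serve as confirmation alongside your main line.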